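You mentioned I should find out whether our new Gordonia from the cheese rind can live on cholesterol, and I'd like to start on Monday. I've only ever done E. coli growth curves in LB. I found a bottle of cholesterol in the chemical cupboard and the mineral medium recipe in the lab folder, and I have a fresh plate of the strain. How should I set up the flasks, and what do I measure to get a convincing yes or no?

Grow it with cholesterol as the only carbon source, and look for biomass rising while cholesterol disappears. Skip OD, because the crystals scatter light and Gordonia clumps.

Set up three treatments in triplicate: cells with cholesterol, cells without carbon, and cholesterol without cells. Use 10 mL of mineral medium in 50 mL flasks, checking that the recipe contains no citrate or yeast extract. Weigh about 5 mg of cholesterol into each flask that needs it, autoclave with the medium, and sonicate to disperse it. It won't dissolve, so prepare separate flasks to harvest whole on days 0, 7 and 14.

Wash cells from your plate twice in mineral medium, inoculate to a calculated OD600 of 0.02, and shake at 28 to 30 °C and 180 rpm. Include a known degrader if you can borrow one.

At each harvest, mix well, pellet 1 mL, heat the pellet in 1 M NaOH at 95 °C for 10 minutes, then dilute tenfold for a micro BCA protein assay. Extract the rest in its flask with ethyl acetate and measure cholesterol by GC or HPLC.

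A convincing yes is protein several times the no-carbon control, with clear cholesterol loss against the sterile flasks, repeated after transfer to fresh medium. Before accepting a no, allow four weeks and confirm that the medium supports growth on acetate. Then repeat the three treatments with 0.05% tyloxapol and, separately, 1% methyl-β-cyclodextrin. Both help disperse cholesterol, and some strains can use it only with a particular one.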